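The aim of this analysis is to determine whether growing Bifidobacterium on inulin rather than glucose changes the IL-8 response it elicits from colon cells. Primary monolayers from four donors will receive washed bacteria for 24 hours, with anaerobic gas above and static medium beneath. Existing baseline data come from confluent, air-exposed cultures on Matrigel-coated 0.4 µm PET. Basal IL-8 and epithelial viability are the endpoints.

Collect all endpoint data on 8 µm PET with an anchored collagen I film beneath the Matrigel. The existing support can lose most cells during anaerobic coculture, so IL-8 would reflect epithelial collapse. Enlarging pores without the film prevents a continuous sheet.

Membranes will receive plasma (5 minutes), 5% aqueous 3-aminopropyltriethoxysilane (one hour), washing, 1% glutaraldehyde (30 minutes), and air-drying. Neutralized collagen (200 µL, 1 mg/mL, 12 mm mold) will be gelled (37 °C, 30 minutes) and dried (40 °C, at least 5 hours). Films will then be rinsed, mounted on oxygen-impermeable inserts, disinfected, and coated with 1% Matrigel.

Because generality across donors is unestablished, each will first undergo the complete exposure on both supports. Whole-membrane coverage will accompany every dead-cell fraction to capture detachment.

The effect estimate is mean log IL-8 for inulin minus that for glucose, calculated within donors and then averaged. The composite itself can raise IL-8 severalfold, so concurrent bacteria-free anaerobic composites will replace the historical baseline.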